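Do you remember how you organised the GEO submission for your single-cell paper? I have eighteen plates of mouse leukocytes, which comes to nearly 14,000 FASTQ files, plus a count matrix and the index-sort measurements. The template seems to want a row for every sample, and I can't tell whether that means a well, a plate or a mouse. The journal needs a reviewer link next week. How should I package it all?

I'm an AI, so I have no submission of my own, but the usual arrangement for FASTQs split by well is one sample row per well. Your numbers fit eighteen 384-well plates with paired reads, giving 6,912 rows, each listing its two files, with mouse, plate and well as characteristics.

Generate the rows and MD5 checksums by script from your plate maps, using one unique identifier, such as P01_A01, in the filenames, sample names and matrix columns. Supply the raw count matrix as a processed file for the whole series, plus a cell metadata table containing mouse, condition, QC status and index-sort measurements. Label empty controls and failed wells, and explain the fluorescence columns in a short README.

Email GEO today with your file count and deadline, asking whether they'd prefer one sample per plate at this size. If so, follow their packaging instructions, because simply concatenating FASTQs can lose cell identity. Meanwhile, start transferring the gzipped files by FTP, then submit the spreadsheet once everything has arrived.

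Choose a future release date to keep the record private. You can only create the reviewer token after the accession is issued, which can take a working week or longer. If that looks tight, ask the editor to accept a private Figshare link to the matrix and metadata until it arrives.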